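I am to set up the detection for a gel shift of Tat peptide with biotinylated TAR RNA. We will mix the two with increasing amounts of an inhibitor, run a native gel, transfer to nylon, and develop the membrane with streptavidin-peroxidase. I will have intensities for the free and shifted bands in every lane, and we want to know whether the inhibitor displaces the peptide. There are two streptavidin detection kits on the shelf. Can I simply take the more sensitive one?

Biotin, streptavidin and TAR together make me pause. In Tat peptide-TAR TR-FRET, that detection system gives a strong signal even when the RNA lacks its binding bulge. Nobody has established why, but picking the brightest reagents there selects for nonspecific signal. If this were that assay, I would choose the tags by how much signal disappears with a labeled binding-site mutant and with unlabeled wild-type competitor.

When does streptavidin meet my RNA, though? It arrives on the membrane, after binding is over and the gel has separated bound RNA from free. The position of a band tells me whether the RNA was in a complex, and streptavidin only makes that band visible. A more sensitive kit cannot move RNA from one band to the other. Biotinylated TAR is also known to allow displacement in this format.

So I have no reason to change the label. I will include the usual RNA-only and no-inhibitor lanes, keep the exposure below saturation, and calculate the fraction bound as shifted intensity divided by shifted plus free. I am taking the more sensitive kit.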